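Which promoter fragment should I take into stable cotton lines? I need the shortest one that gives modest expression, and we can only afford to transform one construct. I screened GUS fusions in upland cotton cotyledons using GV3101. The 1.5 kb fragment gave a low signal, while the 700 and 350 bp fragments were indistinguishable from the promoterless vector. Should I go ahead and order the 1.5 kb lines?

Ordering now could mean discarding a shorter promoter that works, because GV3101 can leave weak fragments below detection in cotton. Rescreen all three, plus the promoterless control, in LBA4404. Expect around tenfold more signal than GV3101 and fourfold more than EHA105, though evidence is sparse, so check the gain with your longest fragment.

LBA4404 also increases wound-responsive transcription, as does Silwet L-77. If your candidate contains defense motifs, confirm it using EHA105 with 0.01% Tween 20. Then order the shortest fragment that reliably exceeds background.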